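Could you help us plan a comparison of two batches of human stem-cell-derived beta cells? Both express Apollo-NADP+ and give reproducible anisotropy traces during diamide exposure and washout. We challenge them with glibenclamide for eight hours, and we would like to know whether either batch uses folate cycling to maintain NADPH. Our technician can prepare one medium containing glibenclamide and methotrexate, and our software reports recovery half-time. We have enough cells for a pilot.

Prepare the drugs separately. Keep the eight-hour challenge, but add methotrexate only for its final hour. Continuous exposure can hide folate dependence, possibly because it inhibits NAD kinase and stops stress from enlarging the NADP+ pool. Late addition lets that pool form before you block its reduction. A shorter challenge might never induce the adaptation.

For each batch, compare stressed and unstressed cells given vehicle, final-hour methotrexate or eight-hour methotrexate. Start with 50 µM, and include final-hour UK5099 to confirm that you can detect slowed recovery. These conditions come from zebrafish, so use your pilot to re-establish dose and timing.

Record five minutes of baseline, five of diamide and ten of washout. Have the software fit a free plateau, and subtract baseline anisotropy from the final value. The expected sign of folate dependence is a lower plateau after late methotrexate, with a similar half-time. Your current report would miss it.

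Check absolute baselines and diamide drops across batches. Confirm any deficit with LY345899, and measure NADP pools before attributing anything to NAD kinase.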